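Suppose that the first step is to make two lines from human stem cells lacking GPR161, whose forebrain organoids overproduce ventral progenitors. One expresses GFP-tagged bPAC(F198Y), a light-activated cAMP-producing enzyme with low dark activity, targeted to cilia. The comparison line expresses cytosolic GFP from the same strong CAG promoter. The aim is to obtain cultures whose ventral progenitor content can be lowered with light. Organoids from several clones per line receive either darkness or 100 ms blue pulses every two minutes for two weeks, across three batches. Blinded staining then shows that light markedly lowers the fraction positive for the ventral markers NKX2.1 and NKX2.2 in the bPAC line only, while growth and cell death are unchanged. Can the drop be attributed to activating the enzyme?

Blue light can affect cultures without any engineered sensor, so could illumination alone explain the drop? It can excite flavins in the medium, generate reactive oxygen and cause warming. However, 100 milliseconds every two minutes means the light is on for less than a thousandth of the time. More decisively, the GFP organoids receive the same pulses and keep their ventral fraction, which makes a general light effect unlikely.

What about simply carrying the construct? A strongly expressed ciliary protein might alter ciliary trafficking, and even this quiet variant may make some cAMP in darkness. Cytosolic GFP would not reproduce either effect. But the bPAC organoids kept in darkness have the same protein in the same place, so those effects are already in the baseline against which the drop is measured. Several clones, three batches and blinded scoring also make a peculiar clone or a scoring bias improbable.

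Could light be killing ventral cells specifically in the bPAC line, perhaps through the enzyme's own flavin? A marked loss by that route should leave some trace in cell death or growth, and neither changes. Losing two ventral markers also fits the expected biology. GPR161 normally promotes cAMP production, which activates protein kinase A and favours GLI repressor formation. Restoring cAMP should therefore restrain Hedgehog signalling and reduce ventral identity.

Does it matter that strong expression could put some enzyme outside cilia, or that cAMP could diffuse out of them? It would if the claim were that ciliary cAMP specifically is responsible. The stated aim is only to lower ventral progenitor content with light, and the question is whether enzyme activation does that. Both hold wherever in the cell the cAMP acts.

I am confident that the drop can reasonably be attributed to activating bPAC. It requires both the construct and the light, appears across clones and batches, and comes without evident toxicity. The cultures do what they were built to do, and the work can go ahead as planned.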